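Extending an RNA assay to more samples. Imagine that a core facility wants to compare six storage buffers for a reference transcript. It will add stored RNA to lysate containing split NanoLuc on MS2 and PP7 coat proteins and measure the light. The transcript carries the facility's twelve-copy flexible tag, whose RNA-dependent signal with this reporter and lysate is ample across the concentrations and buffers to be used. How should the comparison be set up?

The facility should run its usual assay with its existing tag. Spacer choice becomes a concern when a rigid RNA junction has to position two reporter halves. In one such MS2/PP7 scaffold in lysate, a short spacer is bright, an intermediate one is dark and a longer one partly works, so new rigid designs are chosen by measured brightness.

Here the tag is flexible and already supplies enough RNA-dependent light with the same reporter under the intended conditions. The halves evidently meet. Neither a spacer screen nor a calculation of helical angles is needed, and a brighter tag would not change the answer about storage.

Store equal amounts of transcript in replicate tubes of each buffer. At each sampling time, dilute them identically into one batch of reporter lysate, staying within the assay's working range. Include no-RNA blanks and fresh transcript standards in the corresponding buffers. Subtract the blanks, convert the readings to detectable tagged RNA, and choose the buffer that preserves the largest fraction of the starting amount.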